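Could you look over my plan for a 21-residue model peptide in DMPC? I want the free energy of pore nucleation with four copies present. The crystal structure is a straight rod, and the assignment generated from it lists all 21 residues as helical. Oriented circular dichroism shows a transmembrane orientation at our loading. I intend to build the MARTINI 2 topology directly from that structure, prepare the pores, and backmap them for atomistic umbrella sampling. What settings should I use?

Build the topology from your crystal structure as planned. Copying an assignment causes trouble when it puts a turn into a peptide that spans the pore as a helix. That hinge can trap U shapes, which survive backmapping and inflate the free energy. Your assignment is already helical throughout and agrees with your spectra, so there is nothing to override.

1. Measure nucleation with ξ, the smoothed fraction of slices in a membrane-crossing cylinder that contain water or phosphates. Make the slices 0.2 nm thick in MARTINI and 0.1 nm atomistically. Adjust their number until flat, peptide-free DMPC reads about 0.2 in each model.
2. Let your four copies adsorb on one leaflet. Bring ξ to 0.7 over 50 ns with a force constant of 30,000 kJ/mol, and stay there for 5 µs. Should the defect remain unlined, begin again with the target raised by 0.025.
3. Continue to ξ = 1 in increments near 0.1, spending 500 ns at each.
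4. Take starting frames at intervals of 0.05 through 0.7 and 0.025 thereafter. Give each 500 ns of equilibration, then backmap it.
5. Sample each atomistic window for roughly 50 ns, with 5,000 kJ/mol through 0.7 and 10,000 kJ/mol above it. Drop the opening 10 ns and apply weighted histogram analysis.
6. Carry out the entire preparation for three replicas, plus DMPC alone as a control.

Make the routine inspections as you go. Tally peptide conformations on both sides of the conversion, confirm that tilts level off, and see whether the curve flattens where peptides start lining the pore.

This protocol has had limited testing, with mixed outcomes between groups, so check that your independent preparations agree before quoting a value. You have no kink to justify an extra hinged run.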